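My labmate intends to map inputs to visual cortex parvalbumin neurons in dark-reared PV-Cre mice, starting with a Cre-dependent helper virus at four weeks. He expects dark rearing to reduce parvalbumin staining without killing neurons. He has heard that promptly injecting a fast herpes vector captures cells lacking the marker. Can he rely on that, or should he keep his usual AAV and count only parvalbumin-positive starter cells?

Omitting real starters that lack parvalbumin would inflate his inputs per starter. Prompt, fast delivery does reach marker-negative, Cre-containing neurons in neonatal prefrontal cortex after prenatal valproate, but that establishes neither an advantage over AAV nor success in older visual cortex.

He should stain about three mice per rearing condition at four weeks for Cre, alongside parvalbumin protein and separately its transcript. If Cre counts decline, he should try injecting earlier. If they hold, he should pilot his usual helper with Cre-negative controls, count every starter, and compare the parvalbumin-negative share between rearing conditions.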